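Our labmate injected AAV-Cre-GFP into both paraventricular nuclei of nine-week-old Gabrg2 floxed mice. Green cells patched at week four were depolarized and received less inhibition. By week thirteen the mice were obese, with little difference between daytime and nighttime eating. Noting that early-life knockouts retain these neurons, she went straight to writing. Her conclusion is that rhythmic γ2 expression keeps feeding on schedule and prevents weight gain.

The conclusion needs further work. Acute activation of this nucleus suppresses eating, whereas lesions cause obesity and flatten rhythms. Her mice resemble the lesioned kind. Adult γ2 deletion can kill these neurons by weeks eight to twelve despite tidy recordings at four. Early-life knockouts are no safeguard, because they probably compensate.

She should count neurons in the endpoint brains with NeuN or Nissl staining, since GFP shows only the labeled cells that remain. A new cohort should supply counts and cleaved caspase-3 staining at four, eight and twelve weeks, with virus-injected wild types for comparison and feeding monitored from the start. The degeneration is poorly quantified, so she needs her own timeline. If neurons are lost, she cannot assign the obesity specifically to signaling.

Her claim about rhythmic expression calls for floxed mice that also carry Rosa26 lox-stop-lox γ2, injected with Cre as adults. She should confirm unvarying, approximately normal protein at four clock times, continued inhibitory currents without their day–night difference, and intact cell numbers at week thirteen. Disrupted feeding in those mice would support her conclusion.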